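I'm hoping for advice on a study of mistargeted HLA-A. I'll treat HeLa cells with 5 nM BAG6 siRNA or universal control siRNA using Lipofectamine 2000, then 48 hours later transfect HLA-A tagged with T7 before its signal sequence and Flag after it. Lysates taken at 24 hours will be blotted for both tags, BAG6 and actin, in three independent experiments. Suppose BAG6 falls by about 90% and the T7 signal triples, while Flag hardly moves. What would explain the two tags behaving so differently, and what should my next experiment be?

I start with what each tag counts. Signal peptidase removes T7 along with the signal peptide as HLA-A enters the ER, so T7 at roughly 45 kDa marks uncleaved chains, while Flag marks both cleaved and uncleaved ones. The released peptide is only a few kilodaltons and would not contribute to that band.

Do the amounts fit? If uncleaved chains are roughly 5% of the total, tripling them raises Flag by only 10%, which a blot would barely register. If they were 30%, Flag would rise by 60%. A small pool is plausible because most chains translocate and last for hours, whereas mistargeted ones probably last tens of minutes. Saturated Flag detection could also flatten a change, but I don't need it to explain this pattern, and a lysate dilution series would check it. Overexpression may enlarge the mistargeted pool, though it applies to both arms, and your BAG6 blot confirms that knockdown lasts to the 72-hour harvest.

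Could the siRNA be hitting something else? Seed-mediated silencing is reduced at 5 nM, although not abolished, and a universal control doesn't test it. It would have to hit targeting or degradation hard enough to triple this particular species. Such effects are usually modest, whereas BAG6 is down tenfold and is known to capture exposed hydrophobic segments, so I think this is much the less likely cause.

My reading is that BAG6 loss stabilises a minor, mistargeted pool of HLA-A that retains its signal sequence, leaving the processed majority unchanged. Next I would run a cycloheximide chase, sampling at about 0, 15, 30, 60, 120 and 240 minutes, in control and depleted cells with and without MG132, including an siRNA-resistant BAG6 rescue. I expect T7 to decay rapidly in controls, persist after knockdown or MG132, and decay rapidly again on rescue. Unchanged decay would instead point to increased production of mistargeted chains.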